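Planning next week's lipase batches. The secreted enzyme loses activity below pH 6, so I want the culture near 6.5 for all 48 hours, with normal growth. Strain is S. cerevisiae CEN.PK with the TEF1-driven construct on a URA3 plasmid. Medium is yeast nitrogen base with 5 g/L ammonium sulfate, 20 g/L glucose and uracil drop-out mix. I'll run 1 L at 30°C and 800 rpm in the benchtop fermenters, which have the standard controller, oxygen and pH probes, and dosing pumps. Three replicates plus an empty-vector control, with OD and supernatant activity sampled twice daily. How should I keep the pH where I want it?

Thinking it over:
Left alone, this medium will turn acidic, because the cells export roughly one proton for each ammonium they assimilate and yeast nitrogen base has very little buffering. I could add MES or phosphate, but holding 6.5 would take a lot, and I already have probes and pumps. Automatic titration makes sense, and my reflex would be to connect a bottle of sodium hydroxide.

How much would actually go in? Several grams of biomass will consume a few tens of millimoles of ammonium, and acetate and dissolved CO2 add to the demand. I could plausibly finish with 50 to 100 mM sodium. Most laboratory yeast would tolerate that, but CEN.PK is unusually sodium-sensitive, having a single weak ENA6 pump where other strains carry a tandem array of ENA genes. Near neutral pH it depends more on that pump, because the proton-driven antiporter has less gradient to work with. My titrant could therefore slow growth, and the empty-vector culture would suffer too, hiding the cause. Potassium hydroxide avoids that risk at no extra effort.

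Is 6.5 itself a problem? It is above the yeast's preferred range, but close enough that I expect reasonable growth. Calcium phosphate might produce a faint haze, though at these concentrations it should be trivial beside the culture's OD. Local alkalinity at the inlet could damage some lipase, but moderate-strength base should disperse within seconds at 800 rpm.

Then there is the second day. Once glucose is exhausted and the cells consume acetate, the pH can drift upwards, which a base pump cannot correct. That does not threaten my lower limit, but I want to stay near the setpoint, and the acid pump is already there.

I will bring the medium to 6.5 before inoculating and control all four vessels there with 2 M KOH and dilute sulfuric acid, using a deadband of 0.1. I am confident that will hold the pH for 48 hours, and fairly confident that growth will be close to normal.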